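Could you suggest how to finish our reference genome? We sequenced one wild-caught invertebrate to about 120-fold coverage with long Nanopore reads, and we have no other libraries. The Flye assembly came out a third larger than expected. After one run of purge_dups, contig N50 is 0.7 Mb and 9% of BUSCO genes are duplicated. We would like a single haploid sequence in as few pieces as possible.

An oversized draft that stays duplicated after purging suggests two very different haplotypes. They fork the assembly graph and break contigs, and deleting more contigs cannot mend those breaks. Use the flagged haplotigs (redundant allelic contigs) to filter your reads.

1. Align the reads to the entire draft, haplotigs included, with LAST and last-split.
2. Drop reads placed on haplotigs, keeping all others, even unaligned ones.
3. Run Flye from scratch on what remains.
4. Rerun purge_dups with cutoffs reset from the new coverage histogram. Filtered regions now sit near half depth, so that alone does not identify a haplotig.
5. Repeat until nothing is flagged, saving each assembly.

Choose the round that best combines high N50 with low BUSCO duplication, which may be an early one. Exclude any with appreciably lower completeness than the draft. Confirm that the unfiltered reads map at mostly full depth, then polish. The reference will be a mosaic of both haplotypes.

Evidence for this approach is limited, so judge your gain against the purged assembly you already have.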